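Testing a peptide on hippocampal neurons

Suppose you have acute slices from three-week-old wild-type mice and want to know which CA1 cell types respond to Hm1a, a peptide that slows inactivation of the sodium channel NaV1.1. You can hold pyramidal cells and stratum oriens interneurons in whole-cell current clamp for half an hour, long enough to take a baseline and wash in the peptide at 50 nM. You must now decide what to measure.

Most people would first count spikes during one-second current steps. Those counts can stay flat in responsive cells, probably because somatic injection bypasses dendritic amplification of synaptic input. A synaptic potential poised at threshold is more sensitive, since a few millivolts turn a failure into a spike.

Hold each cell near −60 mV with no more than 50 pA, and omit synaptic blockers. Stimulate the Schaffer collaterals ten times at 1 Hz, adjusting the intensity until four to six shocks evoke spikes. Apply Hm1a and repeat at exactly that intensity. The outcome is spike probability afterward minus spike probability before.

Expect a rise of roughly 0.3 in oriens interneurons. Expect pyramidal cells to fire more reliably too, even with inhibition intact, so do not treat them as a negative control merely because interneurons are richer in NaV1.1.

Ten trials support comparisons between groups, but not verdicts on single cells. Evidence on drift is thin, so run time-matched vehicle recordings, and follow the fiber volley and field EPSP slope for changes in input.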